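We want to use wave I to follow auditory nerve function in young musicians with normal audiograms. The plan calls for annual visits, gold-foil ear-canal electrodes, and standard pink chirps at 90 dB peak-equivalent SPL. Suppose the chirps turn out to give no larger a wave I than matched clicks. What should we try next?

Best answer: You're relying on a signal that comes mostly from one region, and using a correction designed to coordinate many. If that region is fed by several inputs, the correction can disperse them and cost as much as it earns.

Wave I comes largely from the cochlear base, which intense low frequencies also stimulate. The obvious next moves, adding bass or refitting the delays, could therefore make matters worse or waste your pilot time.

A chirp at this level weakens basal responses, probably by delivering their off-frequency drive before their on-frequency drive. Bass-heavy spectra magnify the weakening without lifting the apex's percentage gain. Pink thus offers little or no wave-I benefit, and less wave-V benefit than white.

Try a white chirp against a white click of equal energy first. On the limited evidence available, expect some wave-I gain, though less than for wave V. Before retuning anything, obtain derived bands with highpass masking and check whether the I–V interval falls steadily with band frequency, and whether aligning on average wave-I latencies enlarges the summed wave I. Don't count on either. Alignment to each person's latencies can help, but verify it on held-out trials, because noise can line up too.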